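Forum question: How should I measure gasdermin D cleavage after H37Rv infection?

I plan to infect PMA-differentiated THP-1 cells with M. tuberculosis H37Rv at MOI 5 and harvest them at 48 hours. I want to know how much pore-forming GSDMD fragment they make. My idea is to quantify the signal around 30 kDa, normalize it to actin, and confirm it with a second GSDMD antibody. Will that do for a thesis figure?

Best answer: These infected cells give two GSDMD bands at 30–32 kDa, and only the upper matches the pore-forming fragment. Two different antibodies detect both, so your second antibody won't settle which is which.

Make a reference by giving differentiated THP-1 cells 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes. Run it beside infected and uninfected lysates on one 12% Bis-Tris gel. Quantify only the co-migrating band as the canonical fragment. The other band's activity is unsettled, so report it separately as unassigned, and say whether adding it changes your conclusion.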